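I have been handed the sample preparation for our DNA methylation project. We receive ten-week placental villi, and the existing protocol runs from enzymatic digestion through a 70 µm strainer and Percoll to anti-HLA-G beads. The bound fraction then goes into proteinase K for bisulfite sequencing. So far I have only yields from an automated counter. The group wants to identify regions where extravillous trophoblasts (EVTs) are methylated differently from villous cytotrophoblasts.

A bulk methylation value arises by pooling DNA from every nucleus in the tube, so I need to know whose nuclei I am collecting. Digested villi shed syncytiotrophoblast fragments, which show faint HLA-G staining and can survive all three purification steps. Our counter may record one as a single cell or ignore it, yet it brings around 5–15 nuclei.

Their DNA share is pr/(pr + 1 − p), where p is their fraction of objects and r is their DNA content relative to an EVT. Supposing p = 0.03 and r = 8, about a fifth of my DNA would be syncytial. That could blur real differences or create false ones. Repeating the selection may bring the fragments back, so I will use size.

I will elute into about 1 mL of cold buffer, keep it on ice and inspect a sample with bright field and Hoechst. Across several hundred objects, I will record diameters and whether multiple nuclei share a cytoplasm. Then comes the essential job: spreading the suspension in a dish and micropipetting the big fragments away from the small mononucleated cells. Some fragments will become my syncytial reference.

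If they are too numerous, I can try a strainer near 20 µm, guided by my measurements. I must check for lost large EVTs, but 40 µm would let small fragments through.

Afterwards I want no fragments among 600 objects, which gives a 95% upper limit near 0.5%. I will hold back aliquots for HLA-G and hCGβ staining and for RNA, expecting high HLA-G and MMP2, much less CGB than the reference, and little VIM, CD68 or HBB. The rest gets 5 minutes at 300 × g and 4°C, a 1 mL cold PBS wash, another spin, aspiration and immediate lysis.

Evidence for this cleanup is sparse and filtration needs validating, so every placenta gets counts before and after.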